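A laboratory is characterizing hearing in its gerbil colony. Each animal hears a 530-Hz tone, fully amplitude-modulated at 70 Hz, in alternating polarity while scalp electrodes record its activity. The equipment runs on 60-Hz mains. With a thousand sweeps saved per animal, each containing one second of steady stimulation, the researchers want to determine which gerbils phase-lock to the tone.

Start from the sound itself:

[1 + cos(2πfm·t)]cos(2πfc·t) = cos(2πfc·t) + ½cos(2π(fc − fm)t) + ½cos(2π(fc + fm)t).

The ear thus receives a carrier at 530 Hz and sidebands at 460 and 600 Hz, and neurons can follow any of them. An electrode sums generators whose relative phases vary with frequency, so the carrier may cancel while a sideband survives. Testing only 530 Hz would miss that animal. Detection must therefore accept any uncontaminated component. Mains contaminates 600 Hz, leaving K = 2 targets.

Both components invert with the stimulus, so subtract the polarity averages, then Fourier-transform the unpadded second. Define R as target power divided by the mean power of M nearby bins free of responses and mains. Each noise bin contributes two squared Gaussian terms, so locally flat noise gives R an F(2, 2M) distribution, with p = (1 + R/M)^(−M).

Requiring p < 0.05/K with M = 20 gives R > 4.05 at either frequency. Leakage could also satisfy this, so check with the sound tube clamped. Two failures mean only "not detected."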